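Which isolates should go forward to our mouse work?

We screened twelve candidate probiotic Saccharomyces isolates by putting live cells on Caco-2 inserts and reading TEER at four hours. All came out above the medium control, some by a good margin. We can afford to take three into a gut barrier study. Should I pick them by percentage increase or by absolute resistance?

I wouldn't use either ranking. Live yeast generally push Caco-2 TEER up for roughly six hours, possibly just by piling up on the surface, and this can hide loosening junctions. Your winners might simply settle or grow fastest.

Rescreen by dye flux before committing animals. Put 1 mg/mL Lucifer Yellow in the apical chamber with each isolate, at low and high doses, and include medium controls and a harmless reference yeast. Measure basal fluorescence F (excitation 425 nm, emission 540 nm) at zero and every hour for seven hours or more. Dye builds slowly, so let a pilot set the endpoint.

Rank on 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Shortlist isolates reliably under 100, and drop those reliably over it, since they cause leakage. Confirm the shortlist with a cell-death assay, membrane ZO-1 and occludin blots, and ZO-1 staining.

Few species have been examined, and some of your isolates may truly tighten junctions. Your present numbers just cannot tell you which ones, if any, do.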